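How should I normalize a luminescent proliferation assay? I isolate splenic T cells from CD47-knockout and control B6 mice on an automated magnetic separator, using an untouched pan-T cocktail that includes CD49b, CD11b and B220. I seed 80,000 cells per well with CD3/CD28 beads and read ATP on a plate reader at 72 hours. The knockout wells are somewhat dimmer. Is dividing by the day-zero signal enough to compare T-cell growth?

No, because both readings include every living cell, and your genotypes probably start with different mixtures. Immature NK cells lacking CD49b, CD11b and B220 escape that cocktail, and knockout spleens have more of them. They displace T cells at seeding, which can lower your signal. They also divide in stimulated cultures, especially knockout ones, which can raise it. A luminometer cannot separate these effects.

Run every preparation on a cytometer with Fc block, a viability dye, CD3, CD4, CD8 and NK1.1. Record CD3+ cells and CD3−CD4−CD8−NK1.1+ cells as percentages of live singlets. DX5 would miss the escapees because it recognizes CD49b. Repeat the stain on sister wells at 72 hours, since the ATP reagent lyses cells.

Seed 80,000 divided by the CD3+ fraction, so an 80% pure sample needs 100,000 cells. That still leaves NK cells making ATP. If carryover differs, add anti-NK1.1 to the depletion or sort CD4+ and CD8+ cells from both genotypes, then recheck purity.

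The size of this bias is not established, so see whether the dimmer signal survives purification before attributing it to T cells.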